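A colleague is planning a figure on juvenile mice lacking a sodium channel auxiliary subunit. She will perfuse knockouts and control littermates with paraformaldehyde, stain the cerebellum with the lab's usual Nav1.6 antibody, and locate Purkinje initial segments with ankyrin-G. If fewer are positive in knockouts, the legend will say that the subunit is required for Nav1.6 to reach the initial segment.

That legend would claim more than one stain can support. A knockout deficit in paraformaldehyde tissue can be missing altogether under another protocol, with almost every segment labeled in both groups. The fault could lie with the stain, through obscured epitopes or a feeble antibody, or the knockout segments could contain less channel and slip beneath detection.

She should add glyoxal-fixed animals and a second Nav1.6 antibody, try that pairing first, and complete all four combinations with at least three mice per genotype for each fixative. Each animal needs a blinded positive fraction and an intensity measurement from unsaturated images. Counts alone cannot show that amounts are equal, and function requires current recordings.

Her landmark must stay the same throughout. Should ankyrin-G prove crowded in the granule layer, she could use the Kv1.2-positive pinceau surrounding each segment, provided it has formed in both genotypes.

Equal fractions with weaker knockout labeling would warrant the words "reduced signal." She should withhold any claim of loss unless it holds under a second protocol that labels nearly all controls.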